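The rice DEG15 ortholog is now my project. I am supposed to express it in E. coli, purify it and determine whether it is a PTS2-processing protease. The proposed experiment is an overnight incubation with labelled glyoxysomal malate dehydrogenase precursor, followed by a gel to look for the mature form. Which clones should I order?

That band alone would not convince me. The literature has an unrelated protease producing it, and bacterially expressed Arabidopsis DEG15 producing it while sparing thiolase and citrate synthase precursors. Rice may differ, so I need to check.

I will require maturation of all three, absent from buffer and inactive-enzyme lanes. Any uncut precursor remains uninformative until I show it is cleavable, using native wild-type Arabidopsis cotyledon extract with deg15 extract as the negative. I am ordering three precursor clones, a catalytic mutant and both seed stocks.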